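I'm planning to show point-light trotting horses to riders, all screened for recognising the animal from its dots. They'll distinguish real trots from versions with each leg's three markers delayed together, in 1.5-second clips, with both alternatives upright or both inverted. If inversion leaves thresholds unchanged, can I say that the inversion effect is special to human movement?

One might fear that viewers won't see a horse at all, but your screening answers that. The subtler issue is that your false stimulus may remain a good member of the category. Weakening the impression of that category then affects both choices, and discrimination need not suffer.

Four natural legs, mistimed, may still look like a horse. Even human fight displays lose their inversion cost when limbs are shifted whole, probably for this reason. You could thus credit to species what came from scrambling, though for horses that is only a suspicion.

Settle it by piloting foils with the joints desynchronized inside each leg. Display three legs, draw three offsets, and distribute that same trio randomly over each leg's markers. Compare this with one offset per leg at equal duration, and include human fights with limited-lifetime dots. Within-limb thresholds should roughly double for inverted humans. Only if they do, while those for horses stay level, should you pursue a species difference.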